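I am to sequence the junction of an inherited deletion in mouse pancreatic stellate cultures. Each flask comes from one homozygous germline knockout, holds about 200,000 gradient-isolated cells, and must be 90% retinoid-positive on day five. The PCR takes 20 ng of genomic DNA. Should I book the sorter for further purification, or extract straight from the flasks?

Yield is the customary worry with these cells, but 200,000 contain about a microgram of DNA, which is ample.

What gives me pause is that one marker vouches for the whole flask. Unrelated lineages can share a marker, and their properties then get attributed to the cell named on the label. These preparations can be about a third mesothelium, from the organ's surface, while passing the retinoid test. For an expression experiment I would measure GPM6A, Msln and Upk1b against SCA1 and Dpt, and include SCA1 in any sort.

But a hidden population misleads only if it differs in the thing being measured. This deletion came through the germline, so a mesothelial cell carries exactly the same junction as a stellate cell from that mouse. My flasks may well be mixed, and the sequence will read the same at any ratio. I'll extract straight from the flasks and put 20 ng into each PCR.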